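Soft agar containing 10% serum can stay almost empty of colonies when the cancer cells plated in it have spent five days in 3% serum. The mechanism is unknown, but the pattern is widespread: preparation leaves a mark that the assay's own conditions do not remove.

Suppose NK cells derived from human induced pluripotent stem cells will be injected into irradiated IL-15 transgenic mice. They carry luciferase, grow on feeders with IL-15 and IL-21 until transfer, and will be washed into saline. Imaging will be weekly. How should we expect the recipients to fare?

Here too, cells enter a test with no interval in which an acquired state could fade.

| Part | Colony assay | Transfer |
|---|---|---|
| Earlier condition | Low serum | Cytokine stimulation |
| Apparent reset | Full serum | Saline wash |
| Carryover | Poor growth | Suspected activation |

Donor-derived NK cells prepared this way can cause weight loss within two days, probably through activation. Suspect the same here, where it could be misread as toxicity peculiar to the engineered line.

With donor cells, a final two to four days without cytokines can prevent weight loss and IFN-γ release. Test this by washing half the culture and resting it for 48 hours in RPMI with 10% serum. Compare the halves in a small pilot with daily weights and humane endpoints, checking that viability and persistence hold.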